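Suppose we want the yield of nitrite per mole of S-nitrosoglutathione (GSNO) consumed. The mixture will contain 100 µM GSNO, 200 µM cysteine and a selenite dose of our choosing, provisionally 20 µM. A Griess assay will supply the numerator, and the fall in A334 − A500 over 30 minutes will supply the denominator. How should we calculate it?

The signal sums GSNO absorbance, G, and secondary-product absorbance, P, which survives subtracting A500. Thus A = G + P. Assuming only GSNO contributes initially,

(A_start − A)/A_start = true fraction decomposed − P/A_start.

With cysteine and about 10 µM or more selenite, growing P makes A rebound. A late reading therefore understates consumption and inflates your yield. Even the minimum gives only a lower bound on consumption, since products may already absorb there.

So record a time course at 0.5–3 µM selenite, multiply (A_start − A_min)/A_start by the initial GSNO, and report the yield for that dose only.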